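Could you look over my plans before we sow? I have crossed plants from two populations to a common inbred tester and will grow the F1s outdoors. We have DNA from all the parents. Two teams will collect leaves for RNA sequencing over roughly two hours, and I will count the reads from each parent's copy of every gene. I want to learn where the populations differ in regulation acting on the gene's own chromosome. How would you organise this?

Interleave the populations during collection, within each team. Sow them as adjacent pairs in randomised blocks, sample pair by pair, and record order, time, team and position.

The tester allele cancels only influences that scale both copies equally. Alleles can respond differently to light, temperature or the clock, and an hour or two outdoors can move ratios at hundreds of genes, potentially more than differ by population. Working fast, matching stages and randomising libraries cannot replace interleaving. Then proceed as follows.

1. Call SNPs from parental DNA and phase them against the tester. Swap alleles in the reads, remap, and discard reads that map differently.

2. Within each sample, retain SNPs showing both alleles, at least ten reads and an absolute log2 ratio below two. This sacrifices extreme true imbalance. Count each assignable read once per gene.

3. Plot population against order. If the groups do not overlap, report their differences as confounded and resample, even if neither group shows an internal trend.

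4. Given overlap, fit each gene with precision weights: log2(non-tester/tester) = population + block + team + a cubic of order within each team. Include design covariates such as source latitude, and simplify the curve if samples are few.

5. Report the numbers of genes responding to order and to population, and compare population effects before and after adjustment. With linear drift, the bias is the slope times the gap between the groups' mean collection times. Evidence on typical drift is thin, so your own counts matter, though they depend on power. Order also tracks position, so it identifies no mechanism.

6. Confirm that each sample's log ratios are roughly symmetric about zero, that variation exceeds counting noise, and that siblings agree best where they share haplotypes. This validates only the counting.

Surviving differences support cis-regulatory divergence in leaves under those conditions. Adaptation needs further evidence.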